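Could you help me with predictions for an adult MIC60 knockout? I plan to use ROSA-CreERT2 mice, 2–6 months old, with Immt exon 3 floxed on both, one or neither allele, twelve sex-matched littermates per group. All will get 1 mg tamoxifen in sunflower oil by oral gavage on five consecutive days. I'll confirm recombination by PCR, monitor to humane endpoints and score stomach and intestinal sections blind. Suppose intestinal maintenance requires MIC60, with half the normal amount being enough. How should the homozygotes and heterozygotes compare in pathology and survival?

An intestinal cell meets tamoxifen within hours of gavage, and repeated doses give it several chances to excise exon 3. Existing MIC60 then decays or is diluted by division, crista junctions deteriorate, and respiration falters. Because the epithelium renews every three to five days or so, injury should follow quickly.

Crypts that escape recombination could repopulate the lining before examination. Rescue would require many escapers, however, and five oral doses should recombine the gut efficiently. Tamoxifen and activated Cre can themselves injure gastric and proliferating cells, but roughly 40 mg/kg is a moderate dose, and the Cre-positive, unfloxed littermates share both exposures. Deletion elsewhere, including marrow, could hasten decline, which limits attribution of death to the gut without changing the genotype ranking.

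Homozygotes should therefore develop intestinal pathology, plausibly crypt loss, villus damage or distension from poor motility, lose weight and reach humane endpoints, as a rough estimate within one to three weeks of starting dosing. Stomach involvement is less predictable. Heterozygotes should retain enough MIC60 to match unfloxed controls in both histology and survival. Collecting some of each alongside the declining homozygotes will keep any transient tamoxifen effects comparable.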